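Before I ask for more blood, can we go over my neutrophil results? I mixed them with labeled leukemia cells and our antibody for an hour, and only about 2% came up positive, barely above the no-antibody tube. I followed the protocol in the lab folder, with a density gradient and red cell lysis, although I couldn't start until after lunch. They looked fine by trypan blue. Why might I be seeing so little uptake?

My best bet is that the neutrophils lost function while waiting, which trypan blue won't reveal. I'd consider these in order:

1. The cells were old or activated during preparation. Start within two hours of the draw, keep blood at room temperature, and minimize lysis or use magnetic negative selection.
2. Your label may miss trogocytosis. Neutrophils often nibble leukemia cells rather than swallow them, so use a membrane dye such as DiD and check by microscopy.
3. Opsonization may be weak. Confirm binding, try 1 to 10 µg/mL, and consider Fc-silent CD47 blockade.

Check binding before requesting blood, then include IgG-coated beads in the repeat. Poor bead uptake implicates the preparation, while good uptake points to the targets or readout. In that case, your leukemia cells may be too large to engulf. Size isn't always limiting, so check against smaller antigen-positive cells, such as primary lymphocytes. If whole-cell engulfment is your goal, macrophages are better effectors.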